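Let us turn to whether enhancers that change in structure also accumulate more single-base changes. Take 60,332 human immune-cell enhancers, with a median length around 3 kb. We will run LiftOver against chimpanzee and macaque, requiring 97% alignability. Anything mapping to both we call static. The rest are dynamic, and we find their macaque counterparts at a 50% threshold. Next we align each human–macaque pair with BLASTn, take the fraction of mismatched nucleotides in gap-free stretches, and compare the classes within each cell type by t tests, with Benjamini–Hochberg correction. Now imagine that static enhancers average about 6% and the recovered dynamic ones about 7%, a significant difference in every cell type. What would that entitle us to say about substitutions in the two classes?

We could say that the recovered dynamic enhancers have accumulated more substitutions per aligned base than the static ones, by about one extra difference per hundred bases, or roughly a sixth in relative terms.

We might wonder whether we built this result in by defining the classes through alignability. That would be so if the 97% threshold required sequence identity. But LiftOver counts bases that map through aligned blocks, and a mismatched base still maps. Indeed, our static enhancers pass at 97% while being only about 94% identical. Failure chiefly reflects insertions, deletions and rearrangements, and divergence of 6% or 7% is far too low in itself to prevent alignment. Because we then count mismatches only in gap-free stretches, we do not count those structural changes again.

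The difference amounts to roughly 30 additional mismatches per 3 kb of aligned sequence, and tens of thousands of enhancers allow precise class averages. Repeated substitutions at one site are uncommon at this distance, and correcting for them would widen the gap slightly.

Our conclusion covers the alignable parts of enhancers recovered at the 50% threshold, and leaves open whether higher local mutation rates or differences in selection are responsible. Within that scope, structural change and single-base change go together in the enhancers of every cell type we examined.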